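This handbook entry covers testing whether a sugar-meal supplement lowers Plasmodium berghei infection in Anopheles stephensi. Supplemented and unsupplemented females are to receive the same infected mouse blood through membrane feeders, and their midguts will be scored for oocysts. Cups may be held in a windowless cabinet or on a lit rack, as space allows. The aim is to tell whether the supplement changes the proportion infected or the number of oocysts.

Most people would synchronise the feeds, keep the engorged females and put the cups wherever they fit. Yet Anopheles coluzzii enclosed in darkness around a P. falciparum feed show more frequent infection and more oocysts than normally lit ones, despite equal feeding times and no detectable difference in meal size. This is known for one colony and one cultured strain in afternoon feeds. It is not established for our species, but do not assume they are exempt.

1. Match lighting and containers before, during and after feeding, because any of these stages could matter.
2. Put both groups in every location used, so that location cannot pass for a supplement effect.
3. Keep one regime throughout. Ordinary light is fine when controls are infected well enough to reveal a reduction.
4. To learn whether darkness matters here, split an untreated cohort between dark and normal conditions and feed both simultaneously from the same blood. Repeat over several feeds, comparing proportion infected and oocyst counts within each.
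5. Treat any supplement comparison between covered and uncovered cups as confounded, and repeat it with matched handling.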